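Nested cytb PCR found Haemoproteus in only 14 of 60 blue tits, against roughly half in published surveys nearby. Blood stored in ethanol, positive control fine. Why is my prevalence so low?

It may really be lower in your birds. Your 23% has a 95% confidence interval of roughly 13 to 36%, so chance alone is unlikely, but prevalence varies greatly with age, season, site and year. Nestlings rarely test positive, young birds are infected less often than adults, and parasites can be scarce in winter blood. Compare like with like first, and check that the published figures don't include Plasmodium or Leucocytozoon.

The likeliest technical cause is poor template, which your positive control doesn't test. Ethanol and haem carryover inhibit PCR, and nucleated bird blood easily overloads it. Run a host PCR, such as CHD sexing, on the negatives, and quantify the DNA, aiming for about 25 to 50 ng per reaction. Also spike a few negatives with dilute positive DNA. If the spike fails, dilute those extracts 1:10 or clean them up. If only the host PCR fails, re-extract a small piece of blood, drying off the ethanol before an overnight proteinase K digestion.

Light infections also amplify intermittently, so if you ran each bird once, repeat the 46 negatives twice with plenty of blanks and sequence any new bands. Smears, if you have them, give an independent check, and clear gametocytes in a repeatedly negative bird would justify another primer set.

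If the DNA amplifies well and repeats add little, report your figure with its interval.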